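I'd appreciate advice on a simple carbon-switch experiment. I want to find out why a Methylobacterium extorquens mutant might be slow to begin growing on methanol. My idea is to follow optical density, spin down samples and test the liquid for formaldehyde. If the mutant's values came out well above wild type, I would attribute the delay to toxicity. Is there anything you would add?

Keep the pellets. In this species, a lagging mutant can have several times the wild-type formaldehyde outside while its internal level and viability remain normal, so the liquid can suggest buildup that doesn't exist.

Lyse mutant and wild-type pellets early and midway through the lag and assay them too. Internal concentration equals lysate concentration times resuspension volume, divided by total cell volume. Plate both strains across the same period. If the inside level climbs as colonies dwindle, make toxicity your working explanation. If only the outside level is high, set that claim aside and extend the paired sampling over the entire lag.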